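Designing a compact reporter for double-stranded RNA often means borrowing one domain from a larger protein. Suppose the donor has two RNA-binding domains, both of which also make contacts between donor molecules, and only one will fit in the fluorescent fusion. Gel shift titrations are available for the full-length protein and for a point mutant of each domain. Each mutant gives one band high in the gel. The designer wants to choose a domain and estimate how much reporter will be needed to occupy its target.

The obvious choice is the domain whose mutation raises Kd most. That ranking assumes that all the complexes contain the same number of proteins. A self-associating protein with one disabled domain can bind more weakly yet form a larger complex, apparently a multimer, that still runs as one band. Avidity could then tighten apparent binding, or sequestration of protein could loosen it. Since the direction is unknown, both the choice of domain and the working concentration could be wrong.

1. Run the variants together, from subnanomolar to micromolar protein with trace RNA. Mark the normal complexes with low and high concentrations of wild type. A slower band from a mutant of unchanged mass is a warning.

2. Make the deciding measurement, which is size, because mobility also reflects charge and shape. Perform gel filtration at three or more protein concentrations across each binding transition, and immunoblot the fractions. A stationary peak suggests a defined complex, whereas growing mass suggests multimerization.

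3. Run free RNA, which can elute as though heavier than it is, and free protein, which reveals whether assembly needs RNA. Subunit counts will be approximate, so resolve doubtful ones by light scattering.

4. Challenge preformed complexes with increasing unlabeled RNA. A faster complex suggests that extra protein has moved to the competitor. Direct release of probe fits either a 1:1 complex or a stable oligomer.

5. Rank the domains by ΔΔG = RT ln[Kd(mutant)/Kd(wild type)] only if stoichiometries match. Otherwise, list apparent constants with sizes and base the choice on isolated domains verified to be monomeric.

Finally, size and titrate the finished fusion, since tags and buffer may affect assembly. If it binds 1:1, use its own Kd in occupancy = [P]/(Kd + [P]), where [P] is free reporter. Reaching 90% occupancy under those conditions takes nine times Kd.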